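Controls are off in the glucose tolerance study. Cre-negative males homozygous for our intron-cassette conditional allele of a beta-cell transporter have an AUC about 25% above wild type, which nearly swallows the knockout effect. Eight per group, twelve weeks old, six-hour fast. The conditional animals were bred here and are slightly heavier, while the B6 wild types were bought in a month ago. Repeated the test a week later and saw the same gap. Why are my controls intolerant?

My best bet is that the bought-in mice aren't a matched control, though the allele could be hypomorphic.

1. Rearing, microbiome and weight can explain this gap. Compare wild-type and homozygous Cre-negative littermates from heterozygous crosses, which is the decisive test. Meanwhile, plot your existing AUCs against weight.
2. The backgrounds may differ. B6J carries an Nnt deletion that can impair insulin secretion, whereas B6N doesn't. Genotype both groups and backcross if needed.
3. The cassette may reduce expression. If it splits an exon, its donor can splice to the next exon even without Cre, skipping the downstream portion. Alleles vary, so check by RT-PCR from the flanking exons. Compare islet transcript and protein with wild type, targeting qPCR to that portion's junction with the next exon, since distant assays can look normal.

If littermates match, use Cre-negative homozygous siblings as your knockout controls, adding a Cre-only group. If expression is reduced and the gap persists, report the allele as hypomorphic or redesign it.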